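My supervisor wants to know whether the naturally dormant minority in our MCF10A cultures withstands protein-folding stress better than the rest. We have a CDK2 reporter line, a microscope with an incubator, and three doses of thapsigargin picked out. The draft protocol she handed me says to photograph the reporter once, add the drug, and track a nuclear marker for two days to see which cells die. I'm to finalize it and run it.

Stress itself makes cycling cells quiescent, anywhere from about a fifth to nearly all of them. If a fraction f converts and survives like the dormant cells, one photograph leaves me seeing only (1 − f) of the real survival gap. The dose that converts most could look least convincing.

My main change is therefore to keep the reporter channel on, every 12 minutes, from a day before dosing until two days after. Each cell at dosing founds one lineage. It is already quiescent if CDK2 is low then, converting if it later loses activity or produces low daughters, and persistent otherwise. I'll fix thresholds from untreated traces and settle the rule for discordant sisters beforehand.

At each dose I'll report three shares and three survival curves. Converters had to live long enough to convert, so I'll repeat the comparison among cells alive after most conversions, counting only subsequent deaths and disregarding terminal reporter drops.

I'll also run wild-type and p21-knockout cells with drug and vehicle. Worse stress survival without spontaneous quiescence would support protection, though p21 has other jobs.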